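How much can untouched cells hide? Antibodies can clear almost all of a mouse's neutrophils while an oxidation-sensitive implant dissolves nearly on schedule. Disabling oxidant production in neutrophils and their relatives all but halts the process, so possibly a trickle of survivors does the job.

In a well of electroporated mast cells, those without the plasmid secrete normally and water down the introduced gene's effect. A day of antibiotic selection enriches the carriers and can reveal it. Both readings warn me that partial coverage can make something important look minor.

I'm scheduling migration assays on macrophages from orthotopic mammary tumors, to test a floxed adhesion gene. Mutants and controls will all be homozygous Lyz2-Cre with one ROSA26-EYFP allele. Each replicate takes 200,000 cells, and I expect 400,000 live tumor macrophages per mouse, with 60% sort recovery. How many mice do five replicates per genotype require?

Answering "five" assumes that every target cell is altered, and any that aren't will pull the average toward normal. Undeleted macrophages would be my plasmid-free mast cells, and I might dismiss a gene that matters. I can enrich by EYFP, although, unlike resistance carried on the same plasmid, it reports on a separate locus.

Even homozygous Lyz2-Cre can label just half of mammary tumor macrophages, and a fifth of the neutrophils, while marking almost every alveolar macrophage. Whether recombination or fluorescence falls short is unknown, and labs disagree on the shortfall.

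Provisionally, 400,000 × 0.5 × 0.6 gives 120,000 cells, so I need two mice per replicate, or ten per genotype, comparing EYFP-positive cells from each. First I'll measure endpoint labeling in both genotypes against Cre-negative tumor-bearing controls, and test my allele's deletion in sorted positive and negative macrophages.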